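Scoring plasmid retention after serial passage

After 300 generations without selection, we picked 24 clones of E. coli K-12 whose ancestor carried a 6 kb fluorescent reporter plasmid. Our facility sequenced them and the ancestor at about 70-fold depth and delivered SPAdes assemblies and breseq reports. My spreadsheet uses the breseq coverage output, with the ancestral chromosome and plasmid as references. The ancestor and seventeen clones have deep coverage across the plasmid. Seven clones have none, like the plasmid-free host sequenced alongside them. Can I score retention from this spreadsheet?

Best answer: Yes, your spreadsheet supports those calls as it stands.

The time to distrust a missing plasmid is when someone has looked for it only in a de novo assembly. SPAdes can eliminate the whole molecule from its contigs and final graph while the evidence remains in the raw data. Your numbers, however, come from breseq, which aligns reads to the references it is given, and the plasmid was one of them. The facility's assemblies played no part in your calls, so nothing they omitted could have created the seven negatives.

You can finish the analysis in the ordinary way.

1. List each clone with its chromosomal depth, its plasmid depth and the proportion of the plasmid covered. Chromosomal depth of about 70-fold shows that the blank plasmid rows are not failed libraries.
2. Put the ancestor and the plasmid-free host in the same table. They show what a carrier and a noncarrier look like with your preparation, and your clones fall cleanly into those two groups.
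3. Score the seventeen fully covered clones as retaining the plasmid. Describe it as "not detected in the reads" for the other seven.
4. Calculate retention as retaining clones divided by clones examined, which gives 17/24, or about 71%. Add a binomial confidence interval if these were random picks from one population. If they came from several passage lines, show the counts by line.
5. State the breseq version, reference files and library preparation in your methods.

There is no reason to reassemble these samples, and you have no borderline clone that calls for PCR. As with any sequencing result, the calls describe the DNA that reached the instrument. They cannot by themselves distinguish loss during passage from loss during the final outgrowth or sample preparation, so describe how the clones were grown for extraction and report the retention you observed.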